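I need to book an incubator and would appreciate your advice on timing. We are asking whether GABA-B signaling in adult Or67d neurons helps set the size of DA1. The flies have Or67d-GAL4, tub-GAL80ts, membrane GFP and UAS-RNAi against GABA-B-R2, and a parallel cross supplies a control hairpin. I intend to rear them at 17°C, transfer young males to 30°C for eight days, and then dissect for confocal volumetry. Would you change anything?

Book it for the eight days at 30°C. I would question that timing if you were expressing tetanus toxin light chain, because it can damage receptor axons, especially when young flies make a lot of it. People using it should let adults age in the cold and then induce briefly at a lower temperature. Your effector is a hairpin against a receptor, so that source of injury is absent. Cutting back the induction would mainly risk leaving too much receptor protein in place.

Rear both crosses at 17°C as planned, collect males of matching age, and shift them together at similar vial densities. The control hairpin will then account for warming and for hairpin expression in general. Verify the knockdown in siblings, and if possible include a second, nonoverlapping hairpin to guard against off-target effects.

Dissect and stain the groups side by side, image them with identical settings, and outline DA1 without knowing the genotype. Compare raw volumes with each fly as one replicate, since your question concerns a baseline size difference.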